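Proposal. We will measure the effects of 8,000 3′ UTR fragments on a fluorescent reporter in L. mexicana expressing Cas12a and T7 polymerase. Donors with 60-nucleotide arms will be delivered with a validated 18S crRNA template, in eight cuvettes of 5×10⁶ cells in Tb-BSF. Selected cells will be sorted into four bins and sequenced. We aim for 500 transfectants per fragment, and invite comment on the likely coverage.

Review. The short arms may draw criticism, but the site will be cut, and 60 nucleotides then serve about as well as 600. My concern is that a target number of independent events is stated without the rate needed to reach it. When each item in a survey rests on very few events, the quirks of those events pass for properties of the item, and measuring more of their descendants doesn't help.

In Tb-BSF, these 4×10⁷ cells should yield 20,000–29,000 transfectants, or about three per fragment. Some hundreds of fragments will be missing, and one unusually dim clone could make a neutral fragment look repressive.

The applicants should keep Cas12a cutting and add the Lonza Basic Parasite Nucleofector kit, which is about 20-fold more efficient on the same instrument and program, although nobody knows why. Each kit cuvette should hold 10⁸ cells and 10 µg each of donor and crRNA template in 120 µL. At one transfectant per 70–100 cells, four cuvettes meet their target. I recommend budgeting for eight, to cover shortfalls and a pilot counted by limiting dilution.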